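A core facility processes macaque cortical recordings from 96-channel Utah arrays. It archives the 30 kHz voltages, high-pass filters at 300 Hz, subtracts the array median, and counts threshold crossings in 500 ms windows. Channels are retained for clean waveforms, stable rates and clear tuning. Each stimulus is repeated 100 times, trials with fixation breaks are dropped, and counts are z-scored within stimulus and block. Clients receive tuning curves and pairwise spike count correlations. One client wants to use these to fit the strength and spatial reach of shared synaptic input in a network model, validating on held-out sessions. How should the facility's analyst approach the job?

The client will read these correlations as shared synaptic input, so the analyst should ask what else could make two electrodes count events together. Median subtraction removes only voltage common to the whole array. Background shared by a patch of electrodes would survive and could push neighbours across threshold at the same instant. That would raise correlations most at short distances, imitating both strength and reach. Clean waveforms would not exclude it, and held-out sessions would repeat it.

Whether this matters here is unknown, but timing can test it, since electrical coincidences are much tighter than most neural covariation. Before any fitting, the analyst should measure each pair's fraction of crossings within ±0.5 ms. Chance is about 3% at 30 spikes per second. If there is a widespread excess, the analyst should whiten the archived voltages across channels using covariance from spike-free periods, redetect, and confirm that the excess disappears while rates hold. Only then should the client fit the values, treating them as multiunit correlations.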